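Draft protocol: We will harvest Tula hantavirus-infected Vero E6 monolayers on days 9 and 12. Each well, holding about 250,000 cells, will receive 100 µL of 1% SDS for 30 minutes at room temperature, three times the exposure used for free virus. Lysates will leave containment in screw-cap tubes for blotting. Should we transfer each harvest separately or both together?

Comments: Either schedule takes a treatment meant for an isolated agent and applies it to that agent inside its host. Simplified preparations often exaggerate vulnerability, because whatever protected the organism has been left out. Gut lining cultured with little oxygen, for example, can die from a bile dose that it tolerates when gut bacteria are present, for unknown reasons.

Here the omitted ingredient is the cells, so you could carry out infectious tubes believing them safe. Although SDS sharply reduces free hantavirus, infected monolayers remain infectious after 30 minutes in unheated 1% SDS. The milder NP-40 leaves no detectable virus, on limited evidence, so harshness is no guide either. Before booking any transfer:

1. Change to 0.5% NP-40 for 30 minutes.
2. Test the complete buffer on infected cells at your highest load and smallest volume.
3. Remove detergent by two rounds of dilution and 100-kDa ultrafiltration. Include saline-treated infected cells and a spiked, processed uninfected lysate as positive controls.
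4. Culture on fresh cells for at least 7–9 days, then run an immunostained plaque assay.
5. Schedule transfers only with positive controls, uniformly negative treated replicates and biosafety approval.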